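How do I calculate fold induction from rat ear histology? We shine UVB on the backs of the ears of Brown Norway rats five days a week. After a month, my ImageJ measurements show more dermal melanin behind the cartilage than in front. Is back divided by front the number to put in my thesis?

Divide by values from matched sham-irradiated rats instead. In mice, the face away from the lamp can lose dermal melanin while the total stays roughly normal, so back over front inflates induction. That rests on one laboratory's work, and shams will show whether rats do likewise.

Process both groups together and obtain each rat's dermal melanin area per millimeter of ear. Report treated/sham for back, front and back plus front, with confidence intervals. A net gain requires that last ratio to rise. Without shams, your thesis can claim only asymmetry.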